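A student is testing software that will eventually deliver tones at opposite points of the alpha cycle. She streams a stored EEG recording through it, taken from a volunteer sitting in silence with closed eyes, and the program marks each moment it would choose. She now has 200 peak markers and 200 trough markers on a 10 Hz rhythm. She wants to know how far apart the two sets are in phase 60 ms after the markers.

Write the filtered analytic signal as z(t) = A exp(i(2πft + φ)) + E(t), where E is evoked activity. Opposite conditions differ in the first term's sign but share E. Zero-phase filtering spreads E backward, so a large later response can draw their angles together.

These markers were added to a silent recording, so E = 0 and the angle reflects alpha alone. Therefore, filter forward and backward at 7.5 to 12.5 Hz, apply the Hilbert transform, and compare circular means at 60 ms. Both should advance about 360° × 10 × 0.060 = 216°, remaining roughly opposite.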